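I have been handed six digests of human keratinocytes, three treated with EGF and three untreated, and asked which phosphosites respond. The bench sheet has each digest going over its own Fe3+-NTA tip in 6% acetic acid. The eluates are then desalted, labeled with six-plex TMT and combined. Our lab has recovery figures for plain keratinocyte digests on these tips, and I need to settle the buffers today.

Does the TMT affect my loading buffer? It would if the peptides reached the tip already tagged, since tagged phosphopeptides can slip through in 6% acetic acid. I would then load in 0.5%, around pH 3, and determine recovery with labeled material. On this sheet, though, the tags go onto the eluates. The resin sees ordinary unlabeled digest, which is exactly what our buffer and recovery figures were established for. I will make up the 6% acetic acid, use our normal input, and handle all six tips alike.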